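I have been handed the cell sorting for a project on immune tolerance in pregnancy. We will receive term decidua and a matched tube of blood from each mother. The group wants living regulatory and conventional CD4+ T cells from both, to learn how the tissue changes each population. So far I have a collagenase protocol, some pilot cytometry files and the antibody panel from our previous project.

My first instinct is to draw CD25-high CD127-low everywhere. That suits the blood, where I'll use it alongside CD25-low CD127-positive conventional cells. In decidua, though, some Tregs carry CD127, and I would be throwing them away. I need a CD26 antibody so that I can collect CD25-high CD26-low cells whatever their CD127 level.

What about my comparison population? Most decidual CD4+ cells are effectors, and the PD-1-high FOXP3-negative ones probably belong among them. Removing those would leave a resting population, against which ordinary activation would look regulatory. I'll take CD25-low/intermediate cells, stopping short of the Treg gate, with no exclusions on PD-1, TIGIT or CD127.

The support is thin and other groups' findings vary, so I need my own check. For several donors, I'll surface-stain spare digest, fix it, and stain FOXP3 and Helios. For each candidate gate, I'll ask what fraction of its cells are double-positive and what fraction of all double-positive CD4+ cells it captures. Only the second number will show me what I'm losing.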